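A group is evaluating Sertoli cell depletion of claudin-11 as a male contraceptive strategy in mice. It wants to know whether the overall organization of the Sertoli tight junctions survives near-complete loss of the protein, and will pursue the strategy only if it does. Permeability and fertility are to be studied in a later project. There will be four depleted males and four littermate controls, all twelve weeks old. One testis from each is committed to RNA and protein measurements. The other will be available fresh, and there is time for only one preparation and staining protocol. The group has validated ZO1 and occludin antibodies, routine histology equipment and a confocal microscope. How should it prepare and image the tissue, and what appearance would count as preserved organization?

The decision rests on whether the junctions keep their overall arrangement, and there is one testis per animal with which to see it. ZO1 and occludin suit that purpose because they mark the junctions without relying on the depleted protein. The other testis will establish the extent of depletion, and tracers can wait for the permeability project.

The routine choice would be to stain cross sections. Those are excellent for staging tubules and showing whether a protein lies near the base of the epithelium. But Sertoli junctions form a network running parallel to the tubule wall, and a transverse cut reduces it to dots and short arcs. A continuous network and a fragmented one could both give convincing basal staining, which is just the distinction this group needs to make.

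The network therefore needs to be viewed face on. Fresh mouse tubules can be teased apart readily, and the junctions lie close enough to their outer surface for confocal imaging. Antibody access through the thin peritubular layer should be manageable with detergent and long incubations. Four animals per group could miss a subtle change, but should reveal gross disorganization.

Germ cell loss could mislead by shrinking the tubules and crowding the Sertoli cells, so smaller outlines would not by themselves mean failure. Neither would dimmer staining, provided the outlines still connect. Occasional doubled or interrupted lines are also expected where spermatocytes normally cross the barrier.

I would prepare whole mounts by decapsulating each testis, gently separating tubules, fixing briefly in paraformaldehyde, permeabilizing and co-staining for ZO1 and occludin. Mount them with spacers and collect confocal stacks inward through the near wall. Preserved organization means both markers trace a continuous basal honeycomb of closed Sertoli cell outlines, comparable to the littermates, in each depleted male. Widespread breaks, isolated patches or diffuse staining would count against it. As precautions, sample tubules systematically, including thin ones, and score the proportion of closed outlines blind, treating each mouse as one replicate. I am confident this will show whether the architecture survives, although even a normal honeycomb would not prove that the barrier seals.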